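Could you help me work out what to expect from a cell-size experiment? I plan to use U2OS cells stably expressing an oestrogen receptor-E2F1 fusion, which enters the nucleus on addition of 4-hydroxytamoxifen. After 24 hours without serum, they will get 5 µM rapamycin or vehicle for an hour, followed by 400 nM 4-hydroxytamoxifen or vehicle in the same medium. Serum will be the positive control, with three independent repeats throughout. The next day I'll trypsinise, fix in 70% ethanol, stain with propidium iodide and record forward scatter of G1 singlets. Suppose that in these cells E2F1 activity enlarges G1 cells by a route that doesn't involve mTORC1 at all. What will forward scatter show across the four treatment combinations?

Let's follow one cell. After a day without serum, its mTORC1 activity is low, though probably not zero. Rapamycin arrives and suppresses much of the remainder within the hour. Then 4-hydroxytamoxifen binds the fusion, and both drugs stay in the medium until harvest.

Could rapamycin keep the fusion out of the nucleus? We might wonder, because it binds FKBP proteins, some of which accompany steroid receptors on Hsp90, and 5 µM is a generous dose. But ligand-driven release and nuclear import don't require mTORC1, and E2F1 carries its own localisation signal. We would need a substantial block lasting most of a day to lose the response, whereas a modest delay is about the worst we would expect. Induction of cyclin E mRNA under rapamycin would confirm that the switch works.

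Over the following hours, our cell transcribes E2F1 targets and grows by the route we have assumed. Rapamycin trims protein synthesis but leaves most of it running, so growth remains possible. Will the cell still be in G1 when we collect it? E2F1 pushes some cells into S phase and some towards apoptosis, while rapamycin can delay G1 exit. That changes who falls in our gate and could alter the size of the shift, but a tight 2N gate excluding sub-G1 material should retain enough cells to show it. Ethanol then shrinks all the samples similarly, preserving their order.

So we expect vehicle alone to set the baseline, rapamycin alone to be similar or slightly lower, and 4-hydroxytamoxifen alone to be higher. The combination should exceed rapamycin alone by roughly the same proportion that 4-hydroxytamoxifen exceeds vehicle. It may sit a little below 4-hydroxytamoxifen alone because its baseline is lower, so we compare each induced sample with its own uninduced partner. The enlargement will persist under rapamycin.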